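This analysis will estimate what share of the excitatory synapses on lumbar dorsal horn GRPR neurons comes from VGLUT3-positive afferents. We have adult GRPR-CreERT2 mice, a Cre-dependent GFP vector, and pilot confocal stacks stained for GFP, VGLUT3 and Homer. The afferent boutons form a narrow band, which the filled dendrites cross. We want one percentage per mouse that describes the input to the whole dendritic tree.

We will define synapses by Cre-dependent PSD95-tagRFP, delivered with the GFP fill. Homer staining is weak or barely detectable at many excitatory synapses on GRPR neurons, although neighbouring synapses stain well and Homer1 mRNA is not reduced. A Homer denominator would be too small by an unknown amount, and the VGLUT3 share could be biased in either direction.

1. We will co-inject about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl, at 30–40 nl/min, 400 µm lateral and 300 µm deep in lumbar cord.
2. Mice will receive tamoxifen four to five days after surgery and be perfused with 4% formaldehyde at roughly 18 days.
3. We will stain 60 µm sections for GFP and VGLUT3, reserving red for tagRFP and adding Homer to a subset.
4. Airyscan stacks will be acquired with a 63×/1.4 objective at 0.3–0.5 µm steps.
5. With VGLUT3 hidden, we will mark puncta in spines and shafts of dendrites expressing both constructs. We will take the punctum nearest the centre of each 3 µm grid square, collecting at least 100 per region across several regions and sections per mouse.
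6. We will reveal VGLUT3 and divide apposed puncta by sampled puncta.
7. Because sampling within the band overstates the overall input, we will multiply that fraction by the share of all the cells' puncta lying in the band.

Most spines on doubly labelled dendrites should contain tagRFP, and the proportion of puncta lacking Homer will estimate what staining misses. The tag may not reveal every synapse, and overexpression can alter synapse size and number. We will therefore confirm that puncta face glutamatergic boutons and compare spine density with fill-only controls.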